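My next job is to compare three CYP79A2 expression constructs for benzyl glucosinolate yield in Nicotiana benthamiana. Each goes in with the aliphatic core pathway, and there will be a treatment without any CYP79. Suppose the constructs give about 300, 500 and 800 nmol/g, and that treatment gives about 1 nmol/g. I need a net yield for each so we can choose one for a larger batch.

Can I just subtract the control? I know its benzyl glucosinolate can disappear when an active CYP79 joins the mix, so subtraction can undercount an enzyme's output by as much as the entire background. That matters when the signal is close to the control, where a minor activity could be wiped off the page.

Here the smallest yield would be three hundred times the control. If all the background persisted, that construct would account for 299 nmol/g, and if none did, it would account for 300. The gap is about a third of a percent, while the constructs would differ by hundreds of nmol/g. Nothing that happens to the background could change their order, and neither a range nor a microsome assay would help me choose.

I'll keep the downstream strains and doses equal, note the pathway above the measured values, and subtract the control mean in the ordinary way. Then I'll compare net yields across replicate plants and take the best construct forward to the larger batch.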